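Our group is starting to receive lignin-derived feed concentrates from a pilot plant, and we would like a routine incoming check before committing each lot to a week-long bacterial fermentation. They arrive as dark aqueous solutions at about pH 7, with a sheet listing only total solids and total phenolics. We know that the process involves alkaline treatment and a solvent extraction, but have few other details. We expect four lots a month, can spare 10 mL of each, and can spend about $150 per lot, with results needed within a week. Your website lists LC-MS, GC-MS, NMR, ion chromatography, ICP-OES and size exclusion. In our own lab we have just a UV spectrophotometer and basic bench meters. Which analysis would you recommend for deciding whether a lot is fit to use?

I'd recommend ion chromatography, covering sodium, potassium and ammonium, with small organic acids (acetate, formate, lactate and glycolate) plus chloride and sulfate if the quote fits your $150. Alkaline treatment releases these acids, extraction at low pH can carry them over, and each then takes base to neutralize. Both the acids and the cations can inhibit bacteria, and neither your supplier's sheet nor UV will quantify them.

Compare lots by cations per unit of substrate, using total phenolics as a rough stand-in. That ratio sets the salt load at working strength, so a richer lot can still be a worse feed.

Pair it with a small growth test in your own lab, since no single analysis proves a lot is fit. Grow your strain for 24 to 48 hours at half, normal and double working strength, beside a lot that worked well. Use uninoculated blanks to correct for the dark color. Also record pH, conductivity and a UV spectrum at fixed dilutions. About 2 mL should cover the chromatography, leaving 6 mL for your tests and 2 mL to freeze.

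Accept lots on growth at first, then set ion limits for your strain once you have eight to ten to compare. Conductivity may eventually be enough as the routine salt check.

If a lot fails despite normal ions, use GC-MS to look for residual solvent and inhibitory phenols, then ICP-OES if metals are suspected. If cells grow well but yield varies, LC-MS of the aromatics your strain consumes is the better choice. NMR and size exclusion aren't needed routinely.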